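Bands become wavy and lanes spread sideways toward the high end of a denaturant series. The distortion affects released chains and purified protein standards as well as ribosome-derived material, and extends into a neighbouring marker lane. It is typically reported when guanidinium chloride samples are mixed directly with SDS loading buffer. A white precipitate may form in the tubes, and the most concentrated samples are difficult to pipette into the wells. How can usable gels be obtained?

Remove the guanidinium before adding SDS. It precipitates dodecyl sulfate, and the excess salt distorts neighbouring lanes.

- For most samples, dilute below about 0.5 M guanidinium, add TCA to 10 to 15%, and leave on ice for 30 minutes. Spin, wash twice with cold acetone and dissolve in loading buffer. If it turns yellow, add a little Tris.
- For scarce material or peptidyl-tRNA, add nine volumes of cold ethanol, chill for at least an hour, spin and wash with 90% ethanol.
- With plenty of signal, simply dilute to about 0.1 to 0.2 M, matching the salt across lanes.

Quench any labelling first, process the whole series identically, and fill empty wells with loading buffer. If recovery is uneven, use desalting spin columns, or switch to urea if it unfolds your protein.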